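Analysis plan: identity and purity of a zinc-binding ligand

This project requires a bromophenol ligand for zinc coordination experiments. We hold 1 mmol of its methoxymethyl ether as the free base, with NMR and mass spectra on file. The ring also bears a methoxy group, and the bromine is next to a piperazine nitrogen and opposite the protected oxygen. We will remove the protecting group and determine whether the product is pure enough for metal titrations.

We will deprotect with HBr, because HCl can strip bromine from such electron-rich rings or substitute chlorine for it. Acetyl bromide (4 equivalents) will be added slowly to the substrate, 0.1 M in dry methanol, at −60 °C. After 30 minutes cold and about 12 hours at room temperature, we will confirm conversion and evaporate to the hydrobromide. Since precedent is limited, a small portion will first be screened by LC-MS for debrominated and chlorinated ligand, respectively 78 and 44 units below the ⁷⁹Br product ion.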